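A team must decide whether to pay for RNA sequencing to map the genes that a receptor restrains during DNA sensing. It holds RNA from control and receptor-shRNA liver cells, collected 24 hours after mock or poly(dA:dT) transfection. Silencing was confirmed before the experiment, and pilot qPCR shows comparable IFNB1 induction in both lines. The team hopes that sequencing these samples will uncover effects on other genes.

Each PCR cycle doubles the product, so normalised abundance is proportional to 2^−ΔCq, where ΔCq is receptor Cq minus reference Cq. Dividing knockdown by control gives the fraction remaining:

R = 2^−(ΔCq_knockdown − ΔCq_control).

Stimulation can restore the silenced transcript while controls stay constant, so resting R cannot establish harvest R. Evidence for this is scant, so measure the receptor in both mock and stimulated RNA before ordering libraries. If stimulated R approaches 1, the pilot is inconclusive and sequencing may miss real effects. Prepare new samples using knockout or acute inhibition.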